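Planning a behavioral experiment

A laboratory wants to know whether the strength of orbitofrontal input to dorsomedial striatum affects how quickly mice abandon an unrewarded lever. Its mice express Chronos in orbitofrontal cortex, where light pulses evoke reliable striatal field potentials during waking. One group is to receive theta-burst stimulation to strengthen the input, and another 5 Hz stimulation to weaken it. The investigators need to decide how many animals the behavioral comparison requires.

Behavioral differences arise from plasticity only if induction changes the pathway, and slice recipes do so in just some awake preparations. Here, expect essentially nothing from theta-burst or 5 Hz, but strong depression from five minutes at 60 Hz. Evidence is limited and laboratories differ, so pilot all three before choosing group sizes. Record 30 minutes before and after induction, express each mouse's amplitudes as percentages of baseline, and subtract the change in controls given only test pulses. Build the lever experiment around whichever protocol works, tracking movement because 60 Hz stimulation alters speed.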